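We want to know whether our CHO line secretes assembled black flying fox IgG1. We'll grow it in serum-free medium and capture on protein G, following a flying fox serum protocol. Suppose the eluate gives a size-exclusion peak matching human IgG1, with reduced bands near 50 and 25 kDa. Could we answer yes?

Cattle IgG might mimic that result, but your culture has no serum to introduce it.

You have chosen a method for one molecule from the behaviour of a mixture, which can hide other methods that suit it. Indeed, this recombinant IgG1 also purifies on protein A, despite the serum preference for G, possibly because serum holds several subclasses.

That would matter if you were ruling out protein A or ranking the resins. You are asking only whether assembled antibody is secreted, and a second usable resin cannot undo its recovery on the first.

So yes, that size and those two chains would support your conclusion. Use protein G as planned, neutralise promptly, and run the gel and sizing column.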